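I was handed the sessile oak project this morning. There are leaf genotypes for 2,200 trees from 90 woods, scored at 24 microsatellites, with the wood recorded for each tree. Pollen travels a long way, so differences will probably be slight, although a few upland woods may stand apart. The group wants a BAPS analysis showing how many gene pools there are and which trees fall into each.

Any way of grouping the woods is also a way of grouping the trees. BAPS calculates log marginal likelihood analytically, so with the same trees, loci and model, I can compare the two levels directly. Sorting 90 woods is a much easier search, and its best score gives me a floor that the tree-level answer must reach.

I need that floor because the maximum K affects initialization. A seemingly generous 25 could bury the upland trees in larger clusters from the outset, in every replicate.

I will therefore cluster woods first, with ten runs at K = 30. Next come replicated tree-level runs, stepping the maximum through 100, 300, 500 and 800. These are only rough guides, and I will finish when the score has met the floor and quit rising. Flattening out beneath it means the search is still stuck. If the software permits, I will also launch from the best grouping of woods.

I will report the highest-scoring partition, whether the routes agree, the maxima tried and both scores.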